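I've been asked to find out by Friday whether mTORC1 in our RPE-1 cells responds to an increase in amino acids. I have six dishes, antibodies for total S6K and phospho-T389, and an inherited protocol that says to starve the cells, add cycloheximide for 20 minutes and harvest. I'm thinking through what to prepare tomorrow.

I'll replace the cycloheximide with actual amino acids. That means 50 minutes of starvation, then 10 minutes with the normal complete mixture or a mock addition, and finally phospho-T389 divided by total S6K.

The drug would cut off production of NPRL2, which GATOR1 needs to keep mTORC1 quiet. With a 15-minute half-life, over half would be gone by harvest, and I couldn't credit a brighter band solely to nutrients. That half-life comes from tagged, overexpressed protein, so if we ever need the inhibitor, I'll track our cells' own NPRL2 alongside.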